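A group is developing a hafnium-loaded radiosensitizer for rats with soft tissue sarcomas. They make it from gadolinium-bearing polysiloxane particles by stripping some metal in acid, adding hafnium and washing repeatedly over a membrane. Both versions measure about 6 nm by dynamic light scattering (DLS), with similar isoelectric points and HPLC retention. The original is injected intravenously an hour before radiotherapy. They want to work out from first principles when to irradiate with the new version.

Light scattered by a small particle scales with the sixth power of its diameter. An 8 nm particle therefore counts 64 times as much as a 4 nm particle, and washing away the smallest ones can shift the typical size by 1–2 nm while barely moving the DLS reading. Matching charge and retention do not exclude this. Because renal filtration falls steeply around 6–8 nm, such a shift could prolong circulation by many hours.

We therefore need a signal proportional to metal mass. Taylor dispersion analysis with ICP-MS detection provides one. In a capillary of radius r at mean flow speed u, a plug with diffusion coefficient D spreads with dispersion coefficient K = r²u²/(48D). At mean elution time t, its temporal variance is σ² = 2Kt/u². Substitution gives D = r²t/(24σ²), and diameter follows as kT/(3πηD), with thermal energy kT and viscosity η. Run both particles side by side, fitting a sum of Gaussians to separate particles from fragments.

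Next, metal amplifies radiation dose wherever it sits, so the interval must follow from tissue measurements, even if the sizes match. Give each particle at the treatment dose and sample at least three tumor-bearing rats at each of 1, 4 and 24 hours and 7 days. Quantify each metal in blood, tumor, kidney, liver, spleen and tissues in the field.

Choose a time when blood and neighboring tissue levels have fallen while tumor content remains high. The tumor peak may come well before this. Add samples if clearance falls between points.

Finally, compare tissue metal ratios with the injected ratio as a partial stability check, and examine liver enzymes and histology if liver uptake rises. If the intervals differ, add matched-interval groups before crediting hafnium. The size explanation remains a hypothesis with thin evidence, so let the rat measurements decide.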